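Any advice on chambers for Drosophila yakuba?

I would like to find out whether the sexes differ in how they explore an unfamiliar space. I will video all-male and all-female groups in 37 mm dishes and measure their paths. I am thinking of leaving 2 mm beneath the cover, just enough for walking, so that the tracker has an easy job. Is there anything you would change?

Give both sexes 3 mm of headroom. In young, mated w1118 D. melanogaster groups, 2 mm alters locomotion about one and a half times as much in females as in males, relative to normal variation, even though both can walk. That has not been established for D. yakuba, but easier tracking isn't worth risking your sex comparison. Use one mean per single-sex video, which largely absorbs identity swaps. Report the outer 3 mm and the centre separately, because pooling them can hide effects.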